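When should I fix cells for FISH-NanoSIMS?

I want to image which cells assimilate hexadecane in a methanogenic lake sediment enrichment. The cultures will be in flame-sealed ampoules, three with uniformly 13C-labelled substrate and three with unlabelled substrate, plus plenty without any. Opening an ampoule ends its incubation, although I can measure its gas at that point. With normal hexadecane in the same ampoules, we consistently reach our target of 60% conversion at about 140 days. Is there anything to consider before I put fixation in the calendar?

Yes, your labelled ampoules may need considerably longer. It is tempting to fix everything on day 140, since carbon kinetic isotope effects are just a few percent. However, methanogenic cultures given nearly pure 13C hexadecane can take roughly half as long again, and consistency on normal substrate does not rule that out. You could end up imaging degraders that have hardly grown, beside controls from a different stage of community development.

Here is what I would do.

1. Call your 140 days T, and make sure the incubator is available for about 2T, or 280 days.

2. Open one unlabelled ampoule at each of 0.9T, T and 1.15T. Those are days 126, 140 and 161. A narrow window is enough because you know this curve.

3. Open one labelled ampoule at each of 1.05T, 1.4T and 1.7T. Those are days 147, 196 and 238. This later, broader window is the key choice and is worth giving up replicates for. The first date protects you if nothing slows down.

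4. At every opening, measure methane in that ampoule and a substrate-free one, then fix the cells immediately. Conversion is the difference in moles of methane divided by 12.25 times the starting moles of hexadecane.

5. Choose pairs for imaging by similar conversion, as close to 60% as you can. It is fine if the partners differ in age by two months.

6. Check that your candidate cells are enriched in 13C relative to the same group in the paired control. Be careful with ampoules that had run to completion, because neighbours acquire label through cross-feeding.

If you can switch to septum bottles, simply track methane and fix each treatment when it arrives at 60%.

The evidence for this delay is limited, its mechanism is unknown, and it does not apply to every substrate. My multipliers are only starting guesses. Plot conversion against time for both treatments and schedule future runs from that, returning to one fixation day if they agree.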